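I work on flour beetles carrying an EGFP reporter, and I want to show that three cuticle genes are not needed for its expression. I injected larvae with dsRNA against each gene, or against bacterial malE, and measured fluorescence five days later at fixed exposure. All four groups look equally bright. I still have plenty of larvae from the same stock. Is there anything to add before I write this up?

A control dsRNA can itself dim a reporter, possibly through one short match to a host transcript. Your four groups could therefore be equally reduced. Evidence for this comes only from limited fly cell work, so check your beetles directly.

In independent batches, image stage-matched larvae given buffer, malE dsRNA or an equal dose of unrelated dsRNA without 19-nucleotide beetle matches. If all agree, write it up. If only malE is low, replace it and retest your genes. If both dsRNAs are equally low, suspect a general dsRNA effect and keep the dose-matched baseline.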